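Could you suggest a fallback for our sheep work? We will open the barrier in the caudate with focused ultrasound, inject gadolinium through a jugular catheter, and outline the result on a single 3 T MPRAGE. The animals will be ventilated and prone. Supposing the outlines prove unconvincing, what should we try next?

Before changing the treatment, consider how much you are asking of one picture. It must distinguish escaped marker from both normal structure and marker still in transit. With two sources of confusion, removing one merely leaves you exposed to the other.

MPRAGE's gray-white contrast may swallow a patchy caudate opening, tempting you to raise the pressure needlessly. The natural substitute, FLASH, evens out the tissue but keeps gadolinium-filled vessels bright, so you could trade an underestimate for an overestimate.

I would try T1-SPACE, a 3D turbo spin echo with variable flip angles, at TR 700 ms and TE near 6.4 ms. Blood loses signal as it moves during the echo train, whereas gadolinium lodged in tissue remains conspicuous. Reports are mixed, and I'm extrapolating from macaques. In your first sheep, acquire it and MPRAGE in alternating order, verify dark large vessels, and compare contrast-to-noise using the untreated caudate as reference.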